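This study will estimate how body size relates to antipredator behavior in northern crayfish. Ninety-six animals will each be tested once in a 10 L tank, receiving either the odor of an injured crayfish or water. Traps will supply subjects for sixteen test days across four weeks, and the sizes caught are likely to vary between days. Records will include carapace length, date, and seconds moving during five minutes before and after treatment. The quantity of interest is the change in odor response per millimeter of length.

All cue will come from one pool, frozen at the outset. Killing a donor daily would cost sixteen animals and let donor differences masquerade as size effects, whereas frozen wound rinse retains activity for approximately a month.

Three donors of mixed sex will be chilled, killed, and sectioned at both claw palms and three abdominal joints. Each cut face will be flushed with 10 mL of water. The filtered, pooled rinse will go immediately to −20°C in 10 mL aliquots. One will be thawed daily, diluted tenfold, and used within 3.5 hours at 20 mL per tank.

Food odor will precede both observation periods, and animals moving for under 30 seconds at baseline will be excluded. We will model (after − before)/before on treatment, length and their interaction, with date as a random effect. The interaction estimates the size relationship, although a saturating dose could hide subtle differences.

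Because reports on freezing conflict, water controls will run every day, and we will examine whether the cue effect shrinks with storage time.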